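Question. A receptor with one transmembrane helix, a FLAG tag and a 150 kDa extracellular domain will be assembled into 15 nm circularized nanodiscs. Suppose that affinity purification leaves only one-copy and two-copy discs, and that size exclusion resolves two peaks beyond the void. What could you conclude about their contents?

Model answer. Inferring composition from one measure of size is unsafe when something gained is balanced by something lost. Wide barrels in tight circularized discs illustrate this. An extra copy probably displaces enough lipid from the fixed belt to make a more compact particle, so pairs can elute after singles, or with singles from a smaller scaffold.

Such compensation requires a protein that removes much lipid and adds little outside the membrane. Here, one helix displaces only a few of the hundreds of lipids in a bilayer about 13 nm wide, while adding 150 kDa of protruding protein. The second copy therefore enlarges the particle. Assign two copies to the earlier peak and one to the later, and pool accordingly.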